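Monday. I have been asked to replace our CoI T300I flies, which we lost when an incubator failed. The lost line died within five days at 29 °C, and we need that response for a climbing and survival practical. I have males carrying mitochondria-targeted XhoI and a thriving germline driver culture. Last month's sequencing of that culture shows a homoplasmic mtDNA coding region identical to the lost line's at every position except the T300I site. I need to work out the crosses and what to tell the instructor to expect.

The step that matters most is to collect virgin females from this driver culture and cross them to the XhoI males. I can start today.

I would hesitate if these mothers had unknown or different mtDNA. T300I needs leucine at CoIII residue 109 to be lethal, and the proline in most stocks rescues it, so a remake from an arbitrary healthy donor usually gives healthy flies. But last month's sequence comes from the very culture I am using, and it matches the lost line throughout the rest of the coding region, CoIII included. The donor question is settled. I have no need to screen other stocks or arrange any mapping, and the fathers' mtDNA will not be passed on.

The rest is the standard procedure.

1. I will collect daughters carrying both the driver and the enzyme and mate plenty of them, because most will be sterile or nearly so once the enzyme cuts their germline mtDNA.
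2. I will found separate lines from the female offspring that escape, keeping them at a permissive temperature.
3. I will sequence the lines to identify T300I, since other changes also destroy the restriction site. My routine final genotyping will confirm homoplasmy and the expected maternal haplotype.
4. I will keep a silent mutant from the same selection as the control if one appears. Otherwise the donor will serve.
5. I will backcross females of both lines to males of the nuclear background we used before, removing the driver and enzyme along the way.
6. I will put a few vials of age-matched adults at 29 °C, count deaths daily and test climbing, so that we can choose the best day for the class.

I will tell the instructor to expect the same behavior as before, with mutants dying within about five days while controls remain active. Climbing should be scheduled early in that window, while there are still enough mutants to score.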